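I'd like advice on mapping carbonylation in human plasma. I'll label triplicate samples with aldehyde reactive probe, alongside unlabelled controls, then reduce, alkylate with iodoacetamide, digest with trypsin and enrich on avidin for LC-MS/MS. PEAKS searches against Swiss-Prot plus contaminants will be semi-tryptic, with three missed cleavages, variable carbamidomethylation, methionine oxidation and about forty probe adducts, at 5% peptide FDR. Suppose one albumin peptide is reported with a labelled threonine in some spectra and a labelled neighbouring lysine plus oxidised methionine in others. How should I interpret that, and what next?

Your instrument measures precursor and fragment masses, and PEAKS infers the sites. Probe reporter ions show that a tag is present, but only backbone fragments place it. With forty adducts allowed, a single labelled species could yield both assignments, and neither 5% peptide FDR nor clean unlabelled controls tests localisation.

The extra oxygen is particularly suspect because biotin's sulfur also oxidises. If your search lacks oxidised probe, PEAKS can put that oxygen on methionine and shift the label to fit. Labelled oxidised threonine adds about 311.105 Da, whereas labelled lysine semialdehyde plus oxygen adds 328.084 Da. Those differ by an oxygen plus 0.984 Da, so the threonine form with an extra oxygen and a deamidation matches exactly, and a mispicked isotope comes within 0.02 Da. Other lysine adducts need the same arithmetic.

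I would report one probe-labelled albumin peptide with an unresolved site, since two sites are not established. Compare monoisotopic masses and retention times, then look for fragments separating threonine, lysine and methionine. Biotin fragments at m/z 243.08 instead of 227.08 indicate probe oxidation, while a 64 Da loss supports methionine sulfoxide. Tryptic cleavage after that lysine argues against its modification. Search again with oxidised probe and deamidation allowed, and resolve remaining ambiguity with targeted EThcD or synthetic peptides.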